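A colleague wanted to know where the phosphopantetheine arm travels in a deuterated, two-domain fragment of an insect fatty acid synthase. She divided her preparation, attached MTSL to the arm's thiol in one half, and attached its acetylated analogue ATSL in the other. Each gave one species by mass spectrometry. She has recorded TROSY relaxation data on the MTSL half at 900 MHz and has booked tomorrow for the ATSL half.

Tomorrow's reference should be the MTSL sample itself, reduced. On a mobile arm, ATSL's slightly different head group can restrict motion and create two long-lived states of identical mass, doubling the very peaks that carry the strongest relaxation enhancements. TROSY cannot repair that mismatch. Once all paramagnetic data are collected, she should add fivefold excess ascorbic acid, wait two hours at 25 °C, check the pH and full peak recovery, and remeasure. Evidence for this doubling comes from one protein, so she should count peaks against a holo spectrum and reject any doubled reference.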